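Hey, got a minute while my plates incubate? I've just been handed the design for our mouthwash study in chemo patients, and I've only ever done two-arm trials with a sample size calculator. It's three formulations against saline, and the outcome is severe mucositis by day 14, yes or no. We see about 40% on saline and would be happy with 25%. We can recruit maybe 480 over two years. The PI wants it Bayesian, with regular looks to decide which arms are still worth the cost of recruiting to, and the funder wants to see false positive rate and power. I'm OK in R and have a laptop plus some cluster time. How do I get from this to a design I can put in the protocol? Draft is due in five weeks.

I'd use a Bayesian multi-arm, multi-stage design, calibrated by simulation. Start with equal allocation, Beta(1,1) priors and looks every 120 outcomes. Drop arms for good with under 10% predictive probability of final success, and declare success when the probability of beating saline exceeds about 0.98.

Warn your PI that 120 per arm gives only about 65% power per formulation at 5% one-sided familywise error. Reallocating dropped arms' places helps, but testing two formulations gets you near 80%.

Spend two weeks coding (try adaptr), two simulating and one writing. Run 10,000 trials each with zero to three effective formulations and saline rates of 30 to 50%, tuning the threshold and reporting error, power and expected size. Your laptop will do.

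If the PI wants costs explicitly driving decisions, that needs a decision-theoretic design and a statistician now. Dropping by expected loss can raise false positives even with a fixed total and final rule, probably because arms frozen on lucky estimates can still win. Check that a single-stage version meets both targets with error to spare, add dropping, and enlarge the first stage until familywise error is within 5%. Only then tune the cost threshold for stopping, and validate on fresh simulations.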